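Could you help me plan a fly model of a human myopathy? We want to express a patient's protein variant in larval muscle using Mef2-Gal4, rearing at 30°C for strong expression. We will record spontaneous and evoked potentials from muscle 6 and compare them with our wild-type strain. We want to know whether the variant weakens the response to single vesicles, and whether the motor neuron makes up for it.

Build the comparison around larvae carrying the driver alone. With MHC-Gal4 or BG57-Gal4 at 30°C, in muscle 6 at 0.5 mM calcium, such larvae have miniatures about 35–40% smaller than wild type, quantal content about 50% higher and nearly normal evoked potentials. That looks just like the disease phenotype you are seeking. It isn't established for Mef2-Gal4, so measure it in your stock.

1. Rear wild type, heterozygous driver, transgene-only and variant-expressing larvae at the same temperature. Choose 25°C if expression suffices. MHC-Gal4 still raises quantal content by about a third there, so keep every control.
2. Record both amplitudes at each junction. Divide mean EPSP by mean mEPSP for quantal content.
3. Check transgene-only larvae against wild type. Then compare the driver with wild type to find your offset.
4. Test the variant against the driver. Smaller miniatures with an unchanged EPSP indicate a weaker response with full compensation. If the EPSP also falls, compensation is incomplete. Matching miniatures with lower quantal content could mean lost compensation or reduced baseline release.
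5. Do not insist that quantal content also differ from wild type. A junction that fails to compensate can match that value with an EPSP under half normal.
6. Retest any failure seen at 30°C at 25°C, verifying expression because cooling weakens Gal4. Compensation for a dominant-negative glutamate receptor weakens at 29°C and is lost at 30°C, although GluRIIA deletion larvae still compensate partly in that heat. Your variant needs its own check. Persistence argues against heat, while recovery could reflect less heat or less protein.

Report as the variant's phenotype only what differs from the driver. Do not claim that it blocks compensation itself unless the same receptor impairment, without the variant, is compensated at that temperature.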